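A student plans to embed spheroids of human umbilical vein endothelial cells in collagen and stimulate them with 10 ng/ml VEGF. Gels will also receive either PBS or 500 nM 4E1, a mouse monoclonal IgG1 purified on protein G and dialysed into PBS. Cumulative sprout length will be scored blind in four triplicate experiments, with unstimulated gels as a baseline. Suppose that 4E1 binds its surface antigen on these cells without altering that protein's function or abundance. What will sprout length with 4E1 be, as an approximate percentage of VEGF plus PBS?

Let's start with what the antibody can do. We are told that binding leaves the antigen's function and abundance unchanged, so any change in sprouting needs another route.

Could the immunoglobulin itself inhibit? At about 150 kDa, 500 nM is 75 µg/ml. That is a generous antibody dose, but a small protein load for cells that normally live in plasma containing roughly 10 mg/ml IgG. Mouse IgG1 fixes complement poorly, and we have no immune effector cells in the gel, so coating the cells should do little.

What about carryover from purification? Dialysis removes the acidic elution buffer and any azide, and PBS matches the control. Endotoxin would survive dialysis, and endothelial cells do respond to it, but we would need appreciable contamination to shift VEGF-driven sprouting substantially. Nothing here points to that. An isotype-matched IgG1 would be useful for interpreting an unexpected drop, but we have no reason to predict one.

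So we expect sprout length with 4E1 to be about 100% of VEGF plus PBS, within ordinary assay scatter, with both above the unstimulated baseline.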